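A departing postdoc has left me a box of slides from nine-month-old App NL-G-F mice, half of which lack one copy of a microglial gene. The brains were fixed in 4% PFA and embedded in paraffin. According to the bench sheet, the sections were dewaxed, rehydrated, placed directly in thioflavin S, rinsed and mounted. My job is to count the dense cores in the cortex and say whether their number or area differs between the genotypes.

Is there any reason not to use these slides as they are? I know that PFA-fixed knock-in brain can mislead when paraffin sections are treated with formic acid and immunostained. Plaques can then appear diffuse, and Aβ38 can look hazy or go missing. If I were describing antibody-labelled edges or mapping peptides, I would want tissue fixed in Bouin's or Davidson's fluid, with some PFA hemispheres for comparison.

These sections went straight from rehydration into dye, though. They never met formic acid, and my readout involves no antibody. Thioflavin S on untreated sections is just what I would use to check dense cores anyway, so I have no reason to request new animals.

I will have a colleague code the slides, then image matched cortical levels at one exposure. I will apply a single intensity threshold and minimum object size, calculate cores per square millimetre and median core area for each mouse, and compare genotypes using those values. I can report any difference as a difference in dense cores.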